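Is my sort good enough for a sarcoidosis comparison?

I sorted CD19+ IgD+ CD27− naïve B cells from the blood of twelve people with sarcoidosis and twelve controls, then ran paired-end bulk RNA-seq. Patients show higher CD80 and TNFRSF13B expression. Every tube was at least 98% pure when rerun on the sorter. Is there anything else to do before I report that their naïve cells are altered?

Check the receptor mutations first. A memory cell that passed your gate once will pass it again, so your rerun cannot establish identity.

Drawn computationally on CITE-seq protein measurements, this gate can contain nearly a third memory cells, with the share depending on disease. Fluorescence sorts appear much cleaner, for unknown reasons. Evidence is limited and labs disagree, so test your own samples.

Reconstruct receptors from each donor's reads, align them to germline genes, and record isotype and mutations per sequence. Naïve cells should be essentially unmutated and IgM/IgD. Isotype alone misses unswitched memory. One or two mutations do not establish contamination, whereas sequences carrying around ten are much more suggestive.

Next, compare the memory-like fraction between groups. If it differs, include it in a sensitivity analysis or confirm your two genes in single cells before calling the change intrinsic.

Only if you demonstrate contamination should you pilot a tighter CD20-low/mid, CD24-low/mid, CD21-mid gate. It sacrifices many cells, has only been tested computationally, and cannot be relied on to remove disease confounding.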